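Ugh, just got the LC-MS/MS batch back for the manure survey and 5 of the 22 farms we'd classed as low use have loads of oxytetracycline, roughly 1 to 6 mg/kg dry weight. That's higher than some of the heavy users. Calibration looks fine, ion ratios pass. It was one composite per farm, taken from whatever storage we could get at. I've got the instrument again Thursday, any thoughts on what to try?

My best bet is that the oxytetracycline is real, and the samples don't represent the use you classified. Much of a dose is excreted unchanged and it persists for months in storage, so a heap from a sick pen or a few treated calves can reach 1 to 6 mg/kg. Heavy users can look lower through dilution, composting or using other drugs.

I'd work through these in order:

1. The stores may not be comparable. Before Thursday, ring the five and ask which animals fed that store, when, and whether any waste milk or medicated water went in. If they share a storage type, resample the main store with 10 to 15 increments, and collect fresh manure separately.

2. The classification may miss some use. Check vet prescriptions, vet sales and feed mill records for oxytetracycline specifically, covering the whole period the manure accumulated, and ask about youngstock, bought-in animals and outbreak treatments added to feed or milk. Get the vet's records even if the mill and farmer agree, since premix bought directly from the vet bypasses the mill and the farmer may not mention it. Reclassify only where the records support it.

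3. There may be carryover or contamination during preparation, both of which pass ion ratios. See whether the five followed high standards or were processed together. If so, strengthen the needle wash and use fresh reagents and clean grinding equipment.

4. Recovery or ion suppression may differ between manures, making the heavy users read low. Use EDTA-McIlvaine buffer in the extraction and add an internal standard beforehand, ideally isotope labelled. Check the dry matter corrections too, since thin slurries magnify errors.

For Thursday, extract fresh portions of the five, two heavy users and two unremarkable low users, each unspiked and spiked at about 2 mg/kg. Include a procedural blank, randomise the order and run solvent blanks after high samples.

If the five repeat with clean blanks and comparable recoveries, stop chasing the method. If the farm enquiries also draw a blank, sample by animal group to find the source, and report the present results as residues in those particular stores.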